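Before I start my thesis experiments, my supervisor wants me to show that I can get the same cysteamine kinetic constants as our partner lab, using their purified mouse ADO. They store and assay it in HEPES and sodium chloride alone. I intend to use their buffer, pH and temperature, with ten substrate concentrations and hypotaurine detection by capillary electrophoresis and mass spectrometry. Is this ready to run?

A hastily optimized assay would give you constants for the wrong conditions and make a sound replication look like a failure. The tempting addition is 55% glycerol, which lifts this enzyme's cysteamine turnover roughly sevenfold at low substrate and 2.5-fold at saturation. Leaving it out costs you when the aim is maximum activity, or when the rates must correspond to spectra recorded in concentrated glycerol.

You are trying to match a lab that uses only HEPES and salt, even for storage. Your plan already matches their glycerol content of zero, so you need no solvent screen.

Place your ten concentrations on both sides of their KM and measure initial hypotaurine formation three times at each. Subtract no-enzyme controls, and calibrate in the assay buffer. Fit the Michaelis–Menten equation, then divide Vmax by the enzyme concentration, determined their way, to obtain kcat. State in your report that the reactions contained no glycerol. Run the experiment as you have designed it.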